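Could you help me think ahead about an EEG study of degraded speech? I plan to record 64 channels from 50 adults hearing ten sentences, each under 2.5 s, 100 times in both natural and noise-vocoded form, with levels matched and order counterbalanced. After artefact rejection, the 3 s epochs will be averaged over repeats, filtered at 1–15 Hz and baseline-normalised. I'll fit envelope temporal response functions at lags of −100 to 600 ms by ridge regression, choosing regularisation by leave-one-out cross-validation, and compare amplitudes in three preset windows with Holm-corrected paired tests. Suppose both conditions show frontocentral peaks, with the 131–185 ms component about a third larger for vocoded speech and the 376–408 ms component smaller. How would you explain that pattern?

I would read it as a shift in how cortex processes the envelope when spectral detail is removed, with a stronger intermediate auditory response and weaker later processing of the signal as speech.

The 131–185 ms component is P2-like, and its frontocentral distribution fits auditory cortical sources. Vocoding preserves slow amplitude changes while removing pitch and fine spectral cues, so a larger peak could reflect greater reliance on the envelope or more synchronous responses to noise onsets. Listening effort might contribute, but amplitude alone cannot establish that. The 376–408 ms component falls at a latency associated with word and meaning processing, so its reduction fits poorer access to linguistic content. Intelligibility scores would let you test that link.

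A hundred repeats will bring habituation and make the vocoded sentences easier to recognise. However, exposure is equal and order is counterbalanced, and learning should mainly narrow the late difference. Levels are matched too, and opposite changes in two windows argue against simple overall scaling by noise or regularisation.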